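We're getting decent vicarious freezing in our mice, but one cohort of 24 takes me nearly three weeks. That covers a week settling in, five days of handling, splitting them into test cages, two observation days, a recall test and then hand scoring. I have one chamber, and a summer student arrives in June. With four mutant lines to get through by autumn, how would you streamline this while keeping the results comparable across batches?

Overlap your cohorts, since only three days of each need the chamber. Starting one weekly gets four lines through in about six weeks, or ten with two cohorts each.

- Settle and handle upcoming cohorts while testing the current one, keeping housing the same across batches.
- If the split leaves observers alone, try skipping it. In C57BL/6J, isolation from the day before observation can weaken later conditioning. The effect on recall alone is uncertain, so check in wild types first.
- Automate scoring with ezTrack or commercial software, validated against your hand-scored videos, and spot-check 10% blind.
- Include wild-type littermates in every batch, balance sex and run order, and analyze with batch as a factor.
- Train the student on a wild-type cohort, then keep one handler per cohort, running both genotypes.

Set up staggered breeding now, as age-matched mice may become your bottleneck. If time is still short, pilot three handling days before starting any mutants, then lock the protocol.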